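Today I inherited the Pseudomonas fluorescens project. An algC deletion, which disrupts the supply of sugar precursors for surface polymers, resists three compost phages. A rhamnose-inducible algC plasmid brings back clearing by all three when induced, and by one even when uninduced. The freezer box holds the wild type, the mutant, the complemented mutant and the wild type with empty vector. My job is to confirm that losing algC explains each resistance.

The strain I most need is missing: the mutant with empty vector. Rhamnose changes the cells' sugar supply as well as expression, and a sugar can mask this sort of defect unaided. Empty vector in an already sensitive wild type cannot expose that.

Could I argue from the pathway map, or measure polymer instead? No, because rescue can occur with no known route, and a trace of receptor may support plaques while a bulk assay shows no recovery. I have no evidence either way for rhamnose in this species, so I must plate it.

I will make that strain and titer all three phages on it, the complemented mutant and the wild type, with and without rhamnose. Each titer gets divided by the wild-type titer on the same medium.

Where the empty-vector mutant stays resistant on rhamnose, I can credit algC. Where it partly recovers, only the additional gain counts. Where it equals the complemented strain, I will repeat with the native promoter. The uninduced clearing probably reflects leakage, and it supports complementation provided the uninduced empty-vector mutant shows none.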